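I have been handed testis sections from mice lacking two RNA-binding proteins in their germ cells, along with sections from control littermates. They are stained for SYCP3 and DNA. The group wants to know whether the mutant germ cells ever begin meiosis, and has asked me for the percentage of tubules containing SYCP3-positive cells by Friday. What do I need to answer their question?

A quick count could mistake missing SYCP3 for missing meiosis. Removing RNA regulators can erase a marker while the transition proceeds. Worm gld-1 gls-1 germ cells lack detectable HIM-3, another axis protein, yet phospho-SUN-1, reduced nucleoplasmic REC-8 and crescent-shaped nuclei reveal entry. Whether our mice behave similarly needs testing.

I will examine neighboring sections for DMC1 foci, loss of spermatogonial DMRT1 from germ cells, and threadlike prophase chromatin, with littermates stained alongside. Where these agree, I will score entry even without SYCP3, and report which markers I used.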